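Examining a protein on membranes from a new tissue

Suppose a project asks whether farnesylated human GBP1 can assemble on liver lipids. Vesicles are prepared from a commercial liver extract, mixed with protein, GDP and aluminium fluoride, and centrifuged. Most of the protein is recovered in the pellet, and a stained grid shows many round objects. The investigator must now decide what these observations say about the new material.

Neither observation establishes binding. Activated GBP1 can shelter its farnesyl groups within soluble polymers, which sediment unaided and resemble small vesicles. Lipid composition decides whether it enters a bilayer instead, and charge is a poor guide. Among brain lipids, Folch fraction I yields mainly free polymers, even with added phosphatidylserine or PI(4,5)P2, whereas polar extract or Folch with 25% cholesterol supports binding. This pattern has thin support and varies between laboratories, so every extract needs its own test.

1. Prepare liver vesicles and a brain polar extract control at 0.5 mg/ml, each containing 0.5% rhodamine-PE.
2. Add 10 µM GBP1, labelled near its C-terminus with Alexa Fluor 488, in magnesium-containing buffer.
3. Excite at 495 nm, subtract directly excited rhodamine emission, and calculate the FRET ratio, I590/(I590 + I520).
4. Repeat the reading 10–15 minutes after adding 200 µM GDP, 300 µM AlCl3 and 10 mM NaF.
5. Dilute tenfold and stain, including a lipid-free reaction.

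A coat gives both a rising ratio and a fringe about 28 nm thick. Discs about 59 nm wide and striped stacks indicate free polymers.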